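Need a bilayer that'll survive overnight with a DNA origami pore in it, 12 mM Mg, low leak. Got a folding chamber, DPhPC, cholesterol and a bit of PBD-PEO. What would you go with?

I'd go with plain DPhPC on a small aperture. It often lasts overnight, tolerates 12 mM Mg, and should take origami more readily than a thicker polymer membrane.

1. Use a clean 50 to 80 µm aperture in PTFE film. Pretreat with 1 to 2 µL of 1% hexadecane in pentane and let it dry.

2. Spread 5 to 10 µL of 10 mg/mL DPhPC in pentane per side, wait ten minutes, then fold. Try 1 M KCl, 12 mM MgCl2 and 10 mM HEPES at pH 8, if your origami tolerates that salt.

3. Check capacitance and look for under 2 pA at 100 mV for 20 minutes before spending sample.

4. Add about 1 nM origami to one side. Cholesterol-tagged structures aggregate, so use a fresh preparation. Encourage insertion with brief 150 to 200 mV pulses, then gently exchange out the excess.

5. Stay at or below about 50 mV overnight. Cover the chamber and put a wet tissue nearby, since falling liquid levels often kill long runs. Agar bridges reduce electrode drift.

If membranes keep breaking, try 10 to 20 mol% cholesterol next. Save the PBD-PEO for when lifetime is still limiting, starting around 10 mol% and accepting slower insertion. With that blend, stick to the hexadecane pretreatment and repeat the leak check, since hexadecane/silicone oil mixtures that suit plain DPhPC may make a hybrid leak. If nothing inserts, check the origami's anchors and aggregation before changing the membrane.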